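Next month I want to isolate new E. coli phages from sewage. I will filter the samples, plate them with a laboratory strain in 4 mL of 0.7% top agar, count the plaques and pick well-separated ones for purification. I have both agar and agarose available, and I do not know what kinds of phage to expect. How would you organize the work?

Choose the overlay before processing the whole collection, because you can only pick plaques you can see. Concentrated gels slow phage diffusion. For a T5-like phage in a thick layer, 0.5-0.75% agar gives a quarter to a half of the titer found in 0.3% agar, and far narrower plaques. At 0.2-0.3%, agarose gives that phage about a third fewer plaques than agar does. They are also half as wide at best, probably because agarose sets more firmly. Your sewage phages may show similar losses.

1. Pour 1.5% agar bases. Prepare LB overlays containing 0.7% agar, 0.3% agar, 0.2% agar and 0.3% agarose. For 0.3%, weigh out 3 g per liter. Add a fifth with about 0.15% agarose, which might help jumbo phages with genomes above 200 kb.

2. Make one dilution series from a sewage filtrate, following your usual precautions for wastewater.

3. Mix 100 μL of dilution and 200 μL of host into 4 mL of overlay at 47 °C, and pour. Plate each recipe in triplicate from the same host culture.

4. Allow 30 minutes at 20 °C for setting, and longer for the softest gels. Incubate all plates overnight at 37 °C for the same time.

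5. Compare counts and plaque widths. Find the highest count and the concentration below which it stops climbing. Read that plateau as the best recovery among these recipes, rather than a census of every infectious particle.

6. Pick isolated plaques and replate them until pure. Where size makes picking awkward, try 0.2% agar, which roughly doubles the width of T5-like plaques compared with 0.3%.

7. Use one recipe for all samples whose counts you will compare.

Your 0.7% agar is acceptable if it equals the softer layers in count and gives plaques you can pick. Unless the comparison supports it or another recipe, run the collection in 0.3% agar.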